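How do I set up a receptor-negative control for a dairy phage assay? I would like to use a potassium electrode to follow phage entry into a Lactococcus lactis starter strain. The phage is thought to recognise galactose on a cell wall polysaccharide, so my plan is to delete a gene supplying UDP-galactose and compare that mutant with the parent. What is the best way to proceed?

A quick comparison could wrongly dismiss galactose if your mutant still responds. Supply deletions need not mimic transferase deletions. With colicin N, E. coli K-12 ΔgalU shows nearly normal early potassium efflux, while the transferase mutants ΔwaaG and ΔwaaF show none. Whether Lactococcus does likewise needs checking.

Begin by deleting the transferase that builds the suspected binding site. Record that strain, the supply mutant and the parent, each with and without phage, using your planned dose and recording time. Choose a mutant as your control only if it matches its phage-free trace while the parent responds.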